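Seeing one yeast culture fade sooner than another at near-zero growth, you might blame the strain. Yet a longer wait in slow continuous culture beforehand can itself reduce survival, even when both cultures had reached nominal steady state. The reason is unknown.

You might equally call a probiotic E. coli safe because serum kills it after growth in rich broth. Grown in glucose minimal medium, that strain may multiply in serum, again inexplicably. Both readings overlook the life that preceded the test.

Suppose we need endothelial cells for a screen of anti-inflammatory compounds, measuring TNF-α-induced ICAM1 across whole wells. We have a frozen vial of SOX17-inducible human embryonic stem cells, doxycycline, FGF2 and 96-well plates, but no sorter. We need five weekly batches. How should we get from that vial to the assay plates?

The growth period before our fixed treatment is unspecified, and whatever cells experience there can persist. Expansion is our version of the yeast's wait and the bacterium's broth. Choose it by convenience and we may fill wells with unconverted cells, then misread a diluted signal as weak endothelial activation.

For the probiotic you would test both media to find the worst case. We want the best one, and analogy cannot identify it. As it happens, SOX17/FGF2 programming gives about 90% CD31+CD34+ cells after adaptation to albumin-free E8, against 50–65% without. That rests on one line and has no known explanation. So instead of defaulting to mTeSR1, give the recovered cells about three passages in E8 and bank them. Start every batch from that bank in E8, check CD31/CD34 co-staining on days 5–8, then mature the progenitors in EGM-2 with SB431542 and confirm that TNF-α induces ICAM1 before plating the screen.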